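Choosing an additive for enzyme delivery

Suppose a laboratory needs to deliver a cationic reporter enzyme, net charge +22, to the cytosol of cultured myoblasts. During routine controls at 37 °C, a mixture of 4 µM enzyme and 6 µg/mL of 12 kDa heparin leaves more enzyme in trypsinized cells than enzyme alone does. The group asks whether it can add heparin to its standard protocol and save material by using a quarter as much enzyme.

This mixture contains more enzyme than its heparin can bind. Chains are at 6/12 = 0.5 µM, giving eight enzymes each, whereas the charge ratio, 55/22, suggests a capacity of 2.5. Such mixtures can form large aggregates and increase uptake severalfold, probably through endocytosis.

The proposed saving could therefore erase the benefit. Quartering the enzyme leaves two per chain, close to capacity, where the direction is uncertain. A further excess of heparin should inhibit. Even preserving the ratio guarantees nothing, since thresholds may shift with concentration and some laboratories find inhibition at low doses.

Titrate heparin at the intended 1 µM enzyme, using 0, 0.5, 1.5, 5, 15 and 50 µg/mL in the working medium. Examine enzyme alone and unfiltered mixtures by dynamic light scattering. Aggregate endocytosis is the likely cause if a gain accompanies particles, becomes inhibition at 4 °C against a matched cold control, and vanishes with a 20-residue heparin fragment.

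Finally, whole-cell measurements include enzyme trapped in endosomes. Adopt the additive only if a readout specific to the cytosol also improves.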